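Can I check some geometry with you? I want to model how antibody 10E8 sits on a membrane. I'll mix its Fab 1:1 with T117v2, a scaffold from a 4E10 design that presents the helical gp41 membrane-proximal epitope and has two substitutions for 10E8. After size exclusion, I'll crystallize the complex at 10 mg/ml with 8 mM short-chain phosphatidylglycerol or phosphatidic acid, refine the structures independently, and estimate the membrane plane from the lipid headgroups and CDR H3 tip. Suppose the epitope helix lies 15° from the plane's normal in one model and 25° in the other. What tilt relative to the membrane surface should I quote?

An epitope scaffold holds the gp41 segment in its antibody-bound helical shape, while short-chain lipids can occupy headgroup-binding sites on the Fab without forming a bilayer. Those headgroups and the hydrophobic CDR H3 tip mark where the membrane would lie, and the helix axis is measured against that inferred plane. Since the normal is perpendicular to the plane, the tilt from the surface is 90° minus the angle from the normal.

It is reasonable to wonder whether a scaffold first designed for 4E10 imposes the wrong geometry. To change your answer, it would have to seat the helix differently in the binding site or displace CDR H3 appreciably. But the two antibodies recognize overlapping parts of the same helix, this version is adapted for 10E8, and the Fab's own contacts with the epitope side chains fix how that helix sits. The lipid sites also belong mainly to the Fab. There is little room for a substantial rotation in a properly bound complex, so I would not adjust the angle for the scaffold.

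Your 15° model therefore gives 75° from the surface, and your 25° model gives 65°. Quote a tilt of about 70° to the membrane surface, with the two models spanning 65–75°. The helix stands nearly upright, leaning about 20° from the normal.

Present that span as the range of two structural estimates, since it is not a statistical confidence interval, and a plane defined by a few points does not justify finer precision. Suitable wording would be: "In the 10E8-bound complex, the epitope helix is inclined approximately 65–75° to the membrane plane inferred from the bound lipid headgroups and the CDR H3 tip."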